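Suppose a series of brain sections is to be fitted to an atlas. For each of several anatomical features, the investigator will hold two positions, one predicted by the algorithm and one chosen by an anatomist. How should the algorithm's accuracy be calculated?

Each position is the truth plus an error vector, a for the algorithm and h for the anatomist. Their separation, target registration error, is therefore |a − h|, which approaches |h| as registration improves. Subtracting repeat marks cancels any consistent bias, hiding it.

In simulated mouse hindbrain, |h| can be several times |a|, and possibly in real tissue too. Separating them requires the truth, so give both parties atlas slices with saved, concealed transforms. Report mean |h|, |a| and combined |a − h| over 20 scattered landmarks, treating |a| as probably optimistic.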